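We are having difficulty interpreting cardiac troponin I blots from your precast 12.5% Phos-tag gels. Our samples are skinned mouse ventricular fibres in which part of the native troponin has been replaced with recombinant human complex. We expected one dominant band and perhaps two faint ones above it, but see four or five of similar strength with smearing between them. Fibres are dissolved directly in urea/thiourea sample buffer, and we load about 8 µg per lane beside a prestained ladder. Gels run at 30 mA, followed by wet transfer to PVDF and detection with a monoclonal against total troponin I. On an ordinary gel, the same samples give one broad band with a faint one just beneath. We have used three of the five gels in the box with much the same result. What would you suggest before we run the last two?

Most likely, several of those bands are real. Native mouse troponin I can carry zero, one or two phosphates, sometimes more, and the human protein may migrate differently, particularly if tagged. If you exchanged freshly skinned fibres with ATP present, retained kinases may have phosphorylated the human protein too, even at 4 °C. The faint lower band on your ordinary gel could be a cleavage product with its own phosphorylated forms. The smearing is probably separate, caused by the prestained ladder or by EGTA, EDTA and salts carried over with the fibres, which disturb Phos-tag separation.

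Before using another precast gel, run an ordinary blot of recombinant complex, unexchanged fibres and exchanged fibres. If the lower band matches intact mouse or human protein, it is simply a species or tag difference. If it runs below both, suspect proteolysis and add fresh protease inhibitors throughout. Use this blot to find your lowest workable load, probably 1 to 3 µg, since saturation makes unequal bands look alike.

Clean up the samples by TCA/acetone precipitation and redissolve them in EDTA-free Laemmli buffer. Avoid heating anything still in urea, which carbamylates proteins. Also treat some exchanged and unexchanged fibres with lambda phosphatase before dissolving them. Do this after exchange, as you should for any experiment needing an unphosphorylated baseline, so that kinases have little time to put phosphate back.

On the fourth gel, run recombinant complex alone, both kinds of fibre with and without phosphatase, and PKA-treated unexchanged fibres. Add recombinant complex partly phosphorylated with PKA to locate the human forms, since monophosphorylated human protein may overlap unphosphorylated mouse. Omit the ladder, fill empty wells with sample buffer, and run cool at about 15 to 20 mA. Before transfer, soak the gel three times for ten minutes in transfer buffer with 10 mM EDTA, then once without, because phosphorylated forms otherwise transfer poorly.

Bands that collapse with phosphatase are phosphorylated forms, and PKA should enrich the doubly phosphorylated one. Those that persist point to species differences or fragments. If even the recombinant lane smears, send us the image, lot number and expiry date before using the last gel. Otherwise, use it for your samples, and if mouse and human bands overlap, fall back on ordinary blots with phospho-Ser23/24 and total troponin I antibodies.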